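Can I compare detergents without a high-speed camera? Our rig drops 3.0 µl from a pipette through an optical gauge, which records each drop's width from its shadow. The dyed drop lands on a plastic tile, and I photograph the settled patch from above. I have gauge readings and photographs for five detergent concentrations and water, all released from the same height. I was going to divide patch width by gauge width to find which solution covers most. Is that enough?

That calculation could put your best solution too low in the ranking. Pipetted detergent drops can contain bubbles, and stronger solutions may carry them more often. A shadow gauge measures the outside of the drop, including any air. For an unchanged patch, a drop that is one-quarter air scores about 9% too low, and averaging more drops will not remove that bias.

Trace the wetted area A in photographs taken at the same time after landing, and rank on that. Your equal volumes and release heights make the areas comparable. For a dimensionless score, divide √(4A/π) by the diameter the liquid alone would have, Dₗ = (6V/π)^(1/3). Yours is 1.79 mm.

Keep the gauge readings as a check, flagging any that exceed Dₗ by more than the scatter for water. The evidence for bubbles is qualitative and comes from a different setup, so photograph some drops before they land. If oversized ones look clear, weigh a batch to check delivery. Also rank the bubble-free drops separately, since bursting bubbles can enlarge a patch.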